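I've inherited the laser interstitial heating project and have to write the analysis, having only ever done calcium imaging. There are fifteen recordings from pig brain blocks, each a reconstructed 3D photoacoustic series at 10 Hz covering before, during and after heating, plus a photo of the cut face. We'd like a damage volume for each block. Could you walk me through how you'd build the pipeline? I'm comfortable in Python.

I'd estimate damage from the lasting signal change after cooling, and check it against the photos. As with ΔF/F, you compare each voxel with its baseline, but temperature itself raises photoacoustic amplitude by a few percent per degree, so frames during heating mix warmth with damage.

Start with one clear lesion in napari, loading lazily with dask. Gather the voxel size, imaging wavelength, heating times and fibre position, and divide by pulse energy if it was logged. If the data are bipolar, take the envelope along depth. Average into one second bins and correct drift with scikit-image's phase_cross_correlation, using features away from the lesion.

Next, plot traces averaged in 0.5 mm shells around the fibre tip. In brain near 780 nm, the core can rise and then fall under constant power, probably because coagulation increases scattering and keeps light out. This may not hold for your setup, so check against the photos. If it does, the outermost shell that turns down before switch off gives a rough second estimate of the boundary.

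Coagulated tissue usually settles at a new level, higher or lower, while merely warmed tissue returns to baseline. Compute the fractional change between the baseline and the final plateau, masking the fibre and voxels with weak baseline signal. Smooth lightly, threshold changes in either direction, keep the connected component around the tip and fill holes. Multiply the voxel count by the voxel volume.

Three baseline standard deviations is a reasonable first threshold, but calibrate it against the photos. Outline the pale region blind to the imaging, extract the matching image plane using the fibre track and block edges, and compare areas. Choose the threshold on fourteen blocks and test on the fifteenth, rotating through them all. Report each volume, how it changes when the threshold moves by 20%, and a Bland-Altman plot of the areas.

If the traces are still falling when recording ends, residual heat will bias the volumes, so fit the cooling curves and use their asymptotes, flagged as less certain. If lasting contrast is too weak, fall back on the shell estimate or ellipsoid volumes from the photos, assuming symmetry around the fibre.

Ask your predecessor now how the blocks were cut and whether each frame was normalised separately, because that scaling must be undone first.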